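Plasma depletion is meant to reveal where antibodies attack HIV: add an isolated envelope subunit, remove whatever binds, and see whether neutralisation disappears. Yet antibodies against one sugar-bearing site often stay behind, possibly because they prefer the assembled envelope. Their contribution is then credited to other sites.

Yeast two-hybrid screens look for protein partners, often after deleting the helix that holds a protein in its membrane. Deletion can erase a real interaction, perhaps by removing part of the binding surface. In both methods, a convenient piece is a poorer partner than the whole.

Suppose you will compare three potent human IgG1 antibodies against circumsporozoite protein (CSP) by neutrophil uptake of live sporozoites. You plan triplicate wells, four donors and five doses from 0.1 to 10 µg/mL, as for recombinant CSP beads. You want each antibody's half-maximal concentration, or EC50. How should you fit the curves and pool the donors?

The analysis assumes that an isolated component and an intact surface respond over the same range. Losing the surroundings often costs contacts or alignment, so more reagent is needed. The cases share this pattern, though not necessarily a mechanism.

| Case | Reduced form | Intact form | Error |
|---|---|---|---|
| HIV | Subunit | Envelope | Response undercounted |
| Two-hybrid | Anchorless protein | Anchored protein | Partner missed |
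| CSP | Coated bead | Sporozoite | Potency understated |

Your doses probably miss the rising part of the curves, leaving no EC50 to fit. Direct killing, which can be strong at 10 µg/mL, adds confusion.

Antibodies that need about 1 µg/mL on beads can produce robust sporozoite uptake at just 5 ng/mL. The live midpoint is unknown, so first run 125, 25, 5, 1, 0.2 and 0.04 ng/mL with one donor. Hold volume and parasite count constant, since antibody can be depleted at these doses. Adjust until you bracket the midpoint, then tighten the spacing, fit each donor separately and average the log EC50 values.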